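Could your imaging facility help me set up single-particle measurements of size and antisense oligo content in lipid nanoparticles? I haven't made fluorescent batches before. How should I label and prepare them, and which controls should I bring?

This is a good fit for two-colour TIRF or sensitive confocal imaging, though instrument availability would need confirming before you make samples. I'd use a lipid dye to estimate size and a labelled oligo to measure content.

1. Keep your usual formulation, adding about 0.1 mol% rhodamine-PE to the lipids in ethanol.
2. Use an oligo end-labelled with Alexa Fluor 647 as about 5% of the total. Particles can hold hundreds to thousands of copies, so full labelling risks self-quenching.
3. Mix and dialyse as usual, then check DLS size and encapsulation against an unlabelled batch.
4. Bring about 100 µL of each sample, plus buffer. Keep them dark at 4 °C and use them within a week.
5. For controls, bring unlabelled particles for background, each single-labelled version for bleed-through and energy transfer, and free labelled oligo for single-dye brightness. A batch with half the labelled fraction tests for quenching.

For the first session, try 1:1,000 to 1:100,000 dilutions on clean, polylysine-coated #1.5 glass, diluting just before imaging. Aim for well-separated spots, and image the far-red channel first.

Estimate copies by dividing each particle's oligo signal by the single-dye brightness and the labelled fraction. The particles are too small to resolve, so size comes from roughly the cube root of lipid intensity, calibrated against NTA on the same batch. In TIRF, correct for the decaying field, which dims large particles.

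The cube root applies because rhodamine-PE tends to track volume in ionizable-lipid particles, probably drawn inside by its negative charge during acidic mixing. Check yours by plotting log dye against log oligo intensity. With uniform loading, expect a slope near 1, versus 2/3 for a surface label such as a fluorescent PEG-lipid.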